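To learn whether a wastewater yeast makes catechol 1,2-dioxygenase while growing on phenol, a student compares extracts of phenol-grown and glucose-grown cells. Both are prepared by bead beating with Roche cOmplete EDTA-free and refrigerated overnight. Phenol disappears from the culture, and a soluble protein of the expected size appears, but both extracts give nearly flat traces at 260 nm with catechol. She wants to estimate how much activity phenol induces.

Let P and G be the original activities per milligram of protein in the phenol and glucose extracts. If additives spare a fraction f and storage spares a fraction s, the observed difference is f × s × (P − G). Treating both samples alike therefore does not cancel the loss. It can shrink a real difference into the noise.

The protease inhibitor cocktail can push f down to roughly one twentieth, while a day of refrigeration can put s near one half. Freezing can take s to zero. These sizes rest on one yeast enzyme, so she must check her own.

She should harvest fresh cultures, break half of each pellet cold without cocktail or EDTA, and break the other half with cocktail. She should measure the slopes at once, correct for background and divide by the protein added. Where activity is measurable, the ratio of treated to untreated rates estimates f. Suppression after adding cocktail to untreated extract, at matching dose and contact time, confirms the cause.

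The fresh, untreated pair gives P − G. She should question iron loading or the protein's identity only if that pair is also inactive.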